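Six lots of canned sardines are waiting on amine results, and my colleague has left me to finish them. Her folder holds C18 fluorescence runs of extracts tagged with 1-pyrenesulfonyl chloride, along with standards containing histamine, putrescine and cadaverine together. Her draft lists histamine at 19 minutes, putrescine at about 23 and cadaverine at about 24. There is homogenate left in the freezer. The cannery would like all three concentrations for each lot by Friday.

Signing off those three windows could give the cannery a cadaverine figure that includes histamine, and a histamine figure based on only part of its signal. With this tag, complete reaction can leave histamine in three peaks of the same mass, probably isomers. The one at 19 minutes may be the middle one, with another a few minutes earlier and the last on cadaverine's tail. There is little evidence on how well this pattern transfers between systems, so I have to see it on ours.

I'll begin by preparing individual amines at several strengths, plus a reagent blank. Each gets a few hundredfold excess of tag for 15 minutes at 60 °C and about pH 9.6, followed by proline. Reaching pH 10 would cost signal. The detector goes to 350 nm excitation and 486 nm emission, where products with several pyrenes, histamine's included, show excimer fluorescence.

The histamine-only runs deserve most of my time. Anything anywhere in the gradient that the blank cannot explain, that grows with the amount added and that has excimer emission goes on my list. Given access to LC-MS, I'll look for the protonated, doubly tagged ion near m/z 640. An incompletely tagged product would be 264 lower.

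With the cadaverine run laid over those, I'll alter the gradient until the close pair is resolved to at least 1.5. After reinjecting, I'll use the combined area of all verified histamine peaks for both calibrants and sardines. That recovers the signal and protects me if the proportions vary. Putrescine and cadaverine keep one peak each.

The fish itself may cut histamine's response by half or more, and a diaminoheptane internal standard may not compensate. I'll therefore compare a spiked sardine curve with the pure one. If their slopes disagree, I'll spike portions of homogenate before extraction, plot area against added concentration and calculate the original level as intercept over slope. Last, separately spiked portions will tell me the recovery, which may remain well short of complete and belongs in Friday's report.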